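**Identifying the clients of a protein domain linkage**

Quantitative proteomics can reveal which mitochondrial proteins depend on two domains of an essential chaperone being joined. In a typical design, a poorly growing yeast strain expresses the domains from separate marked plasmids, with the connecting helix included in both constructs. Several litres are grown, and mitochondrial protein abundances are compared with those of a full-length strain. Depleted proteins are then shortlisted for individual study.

A shortlist made from rich-medium cultures may omit real clients, or suggest that the linkage hardly matters. The DNA encoding the helix offers a route for recombination to restore the complete gene. Restored cells no longer need both plasmids, grow faster and contribute normal mitochondria, which shrinks the abundance differences. Replicates cannot average away this bias.

The protection lies in how the cells are grown. Keep both markers under selection from the maintenance plate to the harvest flask, even though the strain apparently cannot live without either plasmid. A single unselected night can be enough for intact protein to return. Grow the reference strain with both markers in the same synthetic medium, harvest in logarithmic phase, and use larger volumes if yield is low.

Before mass spectrometry, immunoblot each preparation with antibodies against both domains, beside the reference, and exclude any containing full-length chaperone. This check matters because recombinants can retain both markers, and because the evidence for continuous selection is still slight.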